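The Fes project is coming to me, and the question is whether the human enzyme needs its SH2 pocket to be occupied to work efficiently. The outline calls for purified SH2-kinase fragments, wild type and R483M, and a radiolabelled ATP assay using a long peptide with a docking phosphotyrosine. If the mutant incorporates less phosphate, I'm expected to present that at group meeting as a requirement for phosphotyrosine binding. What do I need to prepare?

I must compare the two enzymes with no SH2 ligand in the tube. That means ordering a short unprimed substrate, because the planned peptide brings its own ligand. With nothing to bind, inability to bind shouldn't put the mutant at a disadvantage.

The outline falls short because this SH2 domain also activates the kinase through direct contact. R483M destroys phosphotyrosine binding, but it changes the amide signals of G463 and E469 in the free, isolated domain as well, and both sit on that contact surface. Perhaps the contact is weakened, or perhaps the amides merely sense the missing charge. Low counts on the long peptide would fit either explanation.

I'll need a third enzyme, G463V, as my reference for interface failure. That substitution abolishes activity while preserving the isolated domain's affinity for phosphopeptide.

Before assaying, I'll measure activation-loop phosphorylation on all three preparations and bring them to the same level. I can't assume they will purify that way, given that R483M fails to autophosphorylate in HEK293T cells. Then I'll use equal enzyme concentrations and take slopes from the early, linear part of each time course.

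Each enzyme gets two conditions: the short substrate alone, and the short substrate plus a separate SH2-binding phosphopeptide with no site left to phosphorylate. The second condition will tell me whether filling the pocket changes the rate, which I shouldn't take for granted.

In parallel, I'll make ¹⁵N-labelled wild-type and R483M SH2 domains and record ¹H-¹⁵N HSQC spectra without peptide, at the same pH, salt concentration and temperature. I'll go through the peaks by residue and colour the differences onto the active-state interface. That picture shows where changes occur, while the functional argument rests on the rates.

If R483M is slower on the short substrate alone, I'll present that as a sign of a binding-independent defect and propose another pocket substitution as the first follow-up.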